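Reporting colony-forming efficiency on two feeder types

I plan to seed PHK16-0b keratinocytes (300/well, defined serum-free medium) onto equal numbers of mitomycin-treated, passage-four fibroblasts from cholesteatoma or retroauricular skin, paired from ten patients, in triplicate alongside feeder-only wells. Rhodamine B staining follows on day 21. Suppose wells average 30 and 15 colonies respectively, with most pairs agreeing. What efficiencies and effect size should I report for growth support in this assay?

Colony-forming efficiency is colonies divided by cells seeded, so you have 30/300 = 10% on cholesteatoma fibroblasts and 15/300 = 5% on retroauricular skin fibroblasts. That is a twofold ratio, or an absolute difference of 5 percentage points.

Could using a cell line undo this? PHK16-0b is immortalized and may respond to feeder signals differently from primary keratinocytes. That would matter if you were estimating the effect in patients' own epithelium, but your question is about growth support in this assay. The same line goes onto both feeder types at the same density in the same medium, so a difference in its growth reflects a difference between the feeders. Feeder number, passage and donor are matched, and the feeder-only wells will show whether fibroblasts contribute anything countable.

The straightforward reading holds. Average the triplicates for each patient and feeder type, and analyse ten pairs. Calculate a 95% confidence interval from the ten paired differences, and one for the fold change from the paired log ratios. A paired t-test or Wilcoxon signed-rank test is suitable, and a plot joining each patient's two values will show the consistency.

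You can then write, adding those intervals: “PHK16-0b colony-forming efficiency at day 21 was 10% on cholesteatoma fibroblasts and 5% on matched skin fibroblasts, a twofold increase of 5 percentage points (n = 10 patients).”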